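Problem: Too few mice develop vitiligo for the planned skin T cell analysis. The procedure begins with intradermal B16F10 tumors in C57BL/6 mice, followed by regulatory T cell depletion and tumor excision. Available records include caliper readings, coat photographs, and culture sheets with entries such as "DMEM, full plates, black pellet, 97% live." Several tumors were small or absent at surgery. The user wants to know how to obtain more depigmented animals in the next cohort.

Records like these tend to arise when cells become crowded before injection. At 80–100% confluence, B16F10 cells darken, extend dendrites, and form tumors less well, probably because they shift toward a differentiated, slower-growing state. They remain alive, so the batch passes trypan blue, but the weak tumors then induce vitiligo poorly.

Correct the culture before adding mice or changing the depletion. Discard any culture that pellets black and thaw another vial. Make the first split at 50–60% confluence, then stay under 80% for all three to five passages. Look at every pellet: gray to white is the desired result, even for this pigmented line.

Inject 2 × 10^5 viable cells from a preparation with at least 95% viability, kept on ice for less than an hour. You can check the repair long before coats change, since over 90% of mice should carry a tumor wider than 2 mm on day 4. If they do not, recheck color and density, then counts, viability, and injection depth. The color evidence comes from one laboratory and cannot predict how much your vitiligo rate will improve.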